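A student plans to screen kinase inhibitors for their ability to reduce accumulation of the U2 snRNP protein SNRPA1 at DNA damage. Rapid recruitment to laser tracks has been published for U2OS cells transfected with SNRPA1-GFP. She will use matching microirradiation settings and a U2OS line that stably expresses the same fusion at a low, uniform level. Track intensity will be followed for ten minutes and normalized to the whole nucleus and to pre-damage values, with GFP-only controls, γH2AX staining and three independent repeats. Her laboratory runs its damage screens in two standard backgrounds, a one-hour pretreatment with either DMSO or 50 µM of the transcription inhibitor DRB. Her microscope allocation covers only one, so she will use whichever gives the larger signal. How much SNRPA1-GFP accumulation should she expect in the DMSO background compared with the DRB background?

A laser track brightens only if fluorescent protein is free to move into it. This makes the change from transfected cells to a low-expressing stable line important. Transfection can supply more SNRPA1-GFP than its partners can absorb, leaving a mobile surplus. At low expression, much more of the fusion should be assembled into U2 snRNPs and occupied with splicing. Matching the laser settings reproduces the damage, but it may not reproduce the available pool.

Now consider what DRB does. It is tempting to reason that splicing factors follow nascent RNA, so more transcription must mean more recruitment. Yet transcription throughout the nucleus also holds U2 at undamaged genes. Reducing it lets existing spliceosomes finish and release their components, with fewer new introns to capture them. An hour is long enough for that turnover, and 50 µM DRB should reduce elongation substantially without abolishing it. Some inhibition could therefore increase recruitment even if a complete block would remove binding sites.

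Damage also shuts down transcription locally. In DMSO, the track may lose splicing-bound SNRPA1 while gaining damage-bound SNRPA1, and the microscope reports only the sum. The result could be a flat trace or even a dark stripe. After DRB, there is less of the first population to lose.

What could overturn this reasoning? If recruitment requires abundant fresh RNA at the lesion, or if released U2 stays trapped in enlarged speckles, DRB could lower the signal. Speckle components generally exchange quickly, so the RNA requirement is the more serious possibility. Other explanations are already covered. Whole-nucleus normalization corrects for imaging bleaching, GFP alone reveals nonspecific accumulation, and γH2AX distinguishes absent recruitment from absent damage.

On balance, she should expect weak or undetectable accumulation in DMSO and a clearer signal in DRB. That direction is more likely than not, but the facts do not support a numerical ratio. She should plan on DRB, comparing a few cells in each background during her first session before committing the inhibitor library.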